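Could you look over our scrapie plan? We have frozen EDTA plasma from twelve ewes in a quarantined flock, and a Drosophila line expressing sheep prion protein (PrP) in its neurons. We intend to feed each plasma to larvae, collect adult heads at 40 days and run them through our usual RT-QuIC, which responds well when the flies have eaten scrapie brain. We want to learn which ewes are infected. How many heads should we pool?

Your readout was established with brain, but you are feeding plasma. Blood from infected animals can make PrP flies lose climbing ability and die early while their heads stay negative by RT-QuIC. Do not count on larger pools. Measure the living flies instead.

Add 250 microlitres of plasma, diluted 1:100 in buffered saline, to the food of third-instar larvae. Expose both PrP flies and non-PrP flies carrying the same driver. Include buffer and plasma from known infected and uninfected sheep, matched for EDTA and freezing.

Move adults to clean food at 25 °C and repeatedly test three vials of 15 age-matched, mated females per condition. At a fixed time after tapping down, count flies in fixed top and bottom zones and calculate (N + top − bottom)/(2N), where N is all flies. Fit one slope against age per vial.

A ewe is presumptively positive if her plasma causes significantly faster decline than uninfected plasma in PrP flies only. Earlier death supports this, and negative head RT-QuIC cannot overrule it. Evidence is limited, so check your cutoff on blinded known samples and confirm positives in the ewes themselves.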